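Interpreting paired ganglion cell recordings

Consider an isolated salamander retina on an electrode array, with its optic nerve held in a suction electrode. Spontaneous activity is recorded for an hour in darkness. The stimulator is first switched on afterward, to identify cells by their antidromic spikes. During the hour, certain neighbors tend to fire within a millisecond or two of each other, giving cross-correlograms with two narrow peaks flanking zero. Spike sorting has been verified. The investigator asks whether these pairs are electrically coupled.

A shock to the optic nerve can briefly raise ganglion cell firing even with gap junctions blocked, possibly by altering intrinsic excitability. Excitation that follows a shock therefore needs its own blocker test before being assigned to coupling. Here, however, every analyzed spike preceded the first shock, so stimulation cannot have produced the correlations. The standard analysis applies. Subtract a correlogram made from time-jittered spike trains and measure the remaining peaks. Narrow peaks on both sides of zero are good evidence of reciprocal electrical coupling and can be reported as such.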